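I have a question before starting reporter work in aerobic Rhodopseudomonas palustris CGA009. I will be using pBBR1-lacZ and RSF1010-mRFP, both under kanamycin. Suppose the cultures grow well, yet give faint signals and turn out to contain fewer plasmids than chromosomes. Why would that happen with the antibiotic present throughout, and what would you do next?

Both plasmids do fall below one copy per chromosome in growing, kanamycin-selected aerobic cultures. The reason is unsettled: slow, incomplete killing may let plasmid-free cells linger, or spontaneously resistant cells might take over, an idea nobody has tested. A low copy ratio cannot distinguish these. The remedy works regardless. A gentamicin marker with 300 µg/mL gentamicin sulfate gives several to tens of copies and severalfold more signal, though about half of RSF1010-mRFP cells remain dark. Rebuild both plasmids with that marker, then confirm marker copies per chromosomal dxs by qPCR in three independent transformants.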